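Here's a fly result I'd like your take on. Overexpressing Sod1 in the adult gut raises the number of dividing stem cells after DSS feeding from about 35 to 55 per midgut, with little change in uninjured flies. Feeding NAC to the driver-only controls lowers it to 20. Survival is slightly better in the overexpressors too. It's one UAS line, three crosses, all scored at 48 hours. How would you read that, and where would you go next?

My working interpretation is that peroxide promotes division after injury: Sod1 converts superoxide to peroxide, while NAC supports its removal. However, less superoxide could simply mean healthier cells, and one line at one time point leaves background and timing open.

1. Repeat with a second, backcrossed line and a UAS-only control, checking DSS intake with blue dye.
2. Coexpress catalase, using UAS-GFP to match transgene number, and give the overexpressors NAC. Losing the extra divisions with catalase would be your best evidence for peroxide.
3. Measure peroxide with roGFP2-Orp1. If it's unchanged, look at cell death instead.
4. Count pH3-positive cells at 24, 48 and 72 hours and after recovery, to distinguish a larger response from a shifted peak.

I wouldn't yet attribute the survival gain to the extra divisions.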